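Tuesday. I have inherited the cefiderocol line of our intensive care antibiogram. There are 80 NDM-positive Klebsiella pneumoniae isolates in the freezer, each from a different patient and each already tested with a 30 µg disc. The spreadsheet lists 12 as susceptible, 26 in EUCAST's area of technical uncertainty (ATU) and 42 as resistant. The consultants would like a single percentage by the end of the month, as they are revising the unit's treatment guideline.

My first thought was to sort out the 26 and leave the 42 alone. But those 42 could distort the answer most. With this drug and these organisms, a zone below the ATU may well belong to a susceptible isolate, probably owing to borderline minimum inhibitory concentrations (MICs), disc brand and iron in the agar.

So 68 need broth microdilution, and at that point I may as well run all 80. I need iron-depleted, cation-adjusted Mueller-Hinton broth, 5 × 10⁵ CFU/mL, and 18 ± 2 hours in air at 35 ± 1°C. My endpoint is the first well showing a button under 1 mm or just faint haze. I will report the number with MICs of ≤2 mg/L over 80, once I have checked the current breakpoint, and name the method.

I cannot simply adjust today's 15% upwards. The evidence covers few materials and strains, and some of ours may be truly resistant. Sorting my MICs by zone band will show how our own discs behave. Meanwhile, I will ask the consultants to leave the guideline unchanged.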